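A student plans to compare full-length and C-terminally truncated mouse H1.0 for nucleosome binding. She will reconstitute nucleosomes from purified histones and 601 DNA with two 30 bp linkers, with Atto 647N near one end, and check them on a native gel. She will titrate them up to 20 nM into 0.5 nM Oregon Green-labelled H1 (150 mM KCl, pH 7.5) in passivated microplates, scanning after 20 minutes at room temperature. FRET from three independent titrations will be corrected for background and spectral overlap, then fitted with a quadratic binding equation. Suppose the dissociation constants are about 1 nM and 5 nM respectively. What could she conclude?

The obvious reading is that truncation weakens binding about fivefold, so the C-terminal tail contributes to affinity but is not essential.

That would be undone if the nucleosomes came apart on dilution, because H1 also binds free DNA, which would still carry the acceptor dye. A substantial fraction would have to disassemble during the assay, however. Such losses mainly arise at picomolar concentrations, in high salt or on sticky surfaces. Here the informative parts of the curves lie around 1 to 20 nM, the 601 sequence holds its octamer very stably, and the incubation is only 20 minutes at physiological salt in passivated wells. The gel checks the starting material, and slight loss in the most dilute wells would not create a fivefold difference.

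The straightforward reading therefore holds. She can conclude that both proteins bind these nucleosomes with nanomolar affinity, and that the deleted region adds roughly 4 kJ/mol of favourable binding energy, consistent with the basic tail contacting linker DNA.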